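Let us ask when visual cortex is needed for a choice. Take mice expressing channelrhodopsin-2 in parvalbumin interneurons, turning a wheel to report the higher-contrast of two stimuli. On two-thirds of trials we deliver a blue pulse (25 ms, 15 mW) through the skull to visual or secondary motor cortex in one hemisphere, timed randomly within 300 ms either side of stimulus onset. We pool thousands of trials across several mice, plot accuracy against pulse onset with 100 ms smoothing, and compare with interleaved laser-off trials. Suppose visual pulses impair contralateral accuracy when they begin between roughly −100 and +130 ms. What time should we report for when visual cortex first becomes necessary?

Your time axis records when the light starts, whereas your question concerns when cortex is suppressed. Strong activation of parvalbumin cells can suppress firing well beyond a 25 ms pulse, with recovery taking roughly tens of milliseconds to over a hundred. Laser-off trials provide baseline accuracy, but cannot cancel that delay.

The size matters here. Visual responses reach mouse cortex roughly 40–60 ms after stimulus onset, so a pulse starting at −100 ms ends more than 100 ms before they arrive. Its effect most likely comes from lingering suppression of that response. You would need prompt, demonstrated recovery before arguing that prestimulus activity itself is required.

Smoothing also spreads each edge, by up to about 50 ms if your window is 100 ms wide. That could explain part of the early effect, but probably not all of it. The two edges are also biased differently: suppression starts within milliseconds but ends slowly, so its persistence mainly shifts the early edge. Subtracting one common delay won't work.

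You should not report −100 ms as the onset of necessity. Report that pulses beginning between about −100 and +130 ms impair accuracy. Necessity most plausibly begins with the visual response, around +40 to +60 ms, but that is a physiological estimate that this curve doesn't establish. The +130 ms edge is a better guide to when the requirement ends, subject to smoothing. To estimate the start, record cortical spiking after the same pulse and fit the unsmoothed choices using the measured suppression time course.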